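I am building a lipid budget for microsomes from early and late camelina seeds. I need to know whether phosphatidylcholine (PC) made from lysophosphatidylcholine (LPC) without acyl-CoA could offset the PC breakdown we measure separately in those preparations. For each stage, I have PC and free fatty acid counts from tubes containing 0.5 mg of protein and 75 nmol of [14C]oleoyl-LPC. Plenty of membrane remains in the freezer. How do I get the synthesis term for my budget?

Rerun the assay with LPC matched to each preparation's own pool before entering anything in the budget. Your 150 nmol/mg is about ten times the pool in safflower microsomes. A large excess can divert the products towards free fatty acid, and no calculation will recover the split you would have seen at a lower dose.

Start by separating a lipid extract from each stage by TLC. Convert the LPC band to fatty acid methyl esters and quantify them by gas chromatography with an internal standard. Multiply nmol/mg by protein per tube to obtain E, then choose an addition, A, at or slightly below E. If you need more counts, increase the specific activity.

Collect time points across about 15 minutes at 30 °C. Include 0.5, 1, 2 and 5 times E, since support for the dose effect is slight and neither its cause nor its threshold is known.

Take the plates halfway in chloroform/methanol/acetic acid/water (90:15:10:3). After drying, develop them to the top in heptane/diethyl ether/acetic acid (70:30:1). Add diacylglycerol counts to PC counts to give T, and call fatty acid counts H. New PC probably feeds diacylglycerol, so omitting that band could lose around a third of the synthesis. Measure it at both stages, and enter that onward conversion among your PC losses only once.

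Now calculate S = stock specific activity × A/(A + E). PC formed is approximately T/(2S) nmol, because each molecule takes two acyl chains from LPC. This assumes that native and added LPC mix and react alike. Using the stock value would roughly halve your synthesis term and could create a false deficit. Report T/(T + H) alongside it as the transacylated share.

Verify the route with phospholipase A2. Expect about equal label at both positions, whereas residual acyl-CoA leaves about 90% at sn-1. Choline-labelled LPC should give labelled PC and glycerophosphocholine, and labelled phosphocholine would point to phospholipase C.

Finally, compare synthesis and breakdown per mg over the same early interval. The balance applies to isolated membranes only.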